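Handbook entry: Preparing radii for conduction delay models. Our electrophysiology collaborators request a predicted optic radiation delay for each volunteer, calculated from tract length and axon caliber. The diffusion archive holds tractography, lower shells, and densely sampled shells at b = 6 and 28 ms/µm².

1. Extract each high shell's normalized, segment-averaged spherical mean (SM, zeroth-order harmonic norm) and spherical variance (SV, second-order norm), because purely axonal signal must give matching radii.
2. Calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) using y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3), since either can be repeatable yet biased. Here κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G, pulse duration δ and D₀ ≈ 2.5 µm²/ms.
3. Withhold axon-specific delays if an offset survives noise simulations and D∥ = 2.0–2.6 µm²/ms. SV cancels somas, but glial processes can inflate both radii, usually SM more.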